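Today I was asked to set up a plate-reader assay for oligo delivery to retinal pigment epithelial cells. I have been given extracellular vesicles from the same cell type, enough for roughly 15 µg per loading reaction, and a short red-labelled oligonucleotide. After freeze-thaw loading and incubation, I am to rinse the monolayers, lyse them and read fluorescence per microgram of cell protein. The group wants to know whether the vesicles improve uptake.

My instinct is to spin away unbound oligo, but ultracentrifuging such a tiny sample could cost me virtually all the loaded material. The plate reader would show background, and I would wrongly blame the carrier.

With recovery untested, I will pipette each reaction straight onto the cells. Companion wells will get buffer and oligo at the same final concentration, matched to my total input because most probably never loads. After rinsing and lysis, I will subtract their protein-normalised fluorescence from that of the vesicle wells. The remainder estimates what the vesicles added.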